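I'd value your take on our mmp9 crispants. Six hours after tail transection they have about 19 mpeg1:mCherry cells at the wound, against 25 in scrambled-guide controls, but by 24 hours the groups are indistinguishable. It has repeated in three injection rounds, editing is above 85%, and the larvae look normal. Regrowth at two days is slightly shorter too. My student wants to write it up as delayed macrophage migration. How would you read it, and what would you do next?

You have a reproducible early shortfall of mCherry-positive cells, but I wouldn't call it delayed macrophage migration yet. Two time points don't measure movement, and the difference is only six cells. I'd consider these explanations:

- The missing cells may be neutrophils. The common mpeg1:mCherry allele, gl23, labels a subset of them, potentially enough to account for your whole gap. Neutrophils express mmp9 strongly, peak around six hours and then decline, so reduced neutrophil recruitment could produce exactly this pattern.
- Macrophages may really arrive later, either because they move poorly or because the wound signal is weaker. This is plausible for mmp9, and tracking will test it.
- The crispants may have fewer macrophages to begin with. A quarter fewer would explain the result in larvae that look normal.

I'd check identity first, because it determines what the paper is about and the overlap varies between lines. Inject embryos from a cross to mpx:GFP and score each red cell blind at 6 and 24 hours, counting those evenly filled with both colours in single slices as neutrophils. Alternatively, fix both groups and run HCR for mfap4 and mpx or lyz. If the gap lies in red cells lacking neutrophil markers, the macrophage claim stands. If it lies in the neutrophil-marked cells, follow that instead. Include uncut siblings for total and tail macrophage counts.

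If it is macrophages and baseline numbers match, image from about 1 to 8 hours every two minutes, measuring departure time, speed, directness and retention of red-only cells. Slower movement supports a migration defect, late departure at normal speed suggests signalling, and normal arrival with early leaving indicates poor retention. Use larvae rather than cells as replicates, and account for injection round.

Treat the shorter regrowth as a separate finding for now, since wound epidermis also makes mmp9. Normalise to body length and measure again at three to four days to see whether it catches up. Confirm both phenotypes with non-overlapping guides or a stable mutant, because repeating the same guides repeats their off-target effects.

Meanwhile, your student can accurately write that mmp9 crispants show "transiently reduced accumulation of mpeg1:mCherry-positive cells at the wound."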